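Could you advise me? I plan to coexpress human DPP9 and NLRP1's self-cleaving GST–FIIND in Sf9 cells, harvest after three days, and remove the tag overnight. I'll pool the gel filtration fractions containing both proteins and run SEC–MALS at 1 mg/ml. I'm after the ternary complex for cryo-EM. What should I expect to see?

You would be choosing fractions by appearance, which can stay reassuring when a stricter requirement is unmet. Designed proteins, for instance, can fold stably yet bind poorly, possibly because their helices sit wrongly.

Your shared peak could similarly be mistaken for finished complex. Cleaved FIIND tends to stay locked together, freeing too little UPA for the third position. The weak binary complex survives purification but dissociates in SEC–MALS, so expect DPP9 dimer, around 200 kDa.

Reports conflict, so check this directly. Run your preparation beside one that also expresses SUMO–UPA, fused directly at residue 1213. Fit any double peak in separate parts, and look for a leading mass of 250–265 kDa before making grids.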